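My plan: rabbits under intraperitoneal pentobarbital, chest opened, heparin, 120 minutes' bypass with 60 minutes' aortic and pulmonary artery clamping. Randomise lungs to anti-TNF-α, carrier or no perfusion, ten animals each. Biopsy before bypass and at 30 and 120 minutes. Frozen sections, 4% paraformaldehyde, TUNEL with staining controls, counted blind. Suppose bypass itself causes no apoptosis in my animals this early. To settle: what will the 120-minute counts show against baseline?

TUNEL labels DNA strand breaks, which appear late in apoptosis, after signalling and caspase activation. A new stimulus generally needs a few hours to produce many positive nuclei. Normal lung has a small background from cell turnover, roughly 1% of cells or less, depending on staining and scoring.

Could anaesthesia, thoracotomy or repeated biopsy raise the count by themselves? They would have to drive many cells through to DNA fragmentation in about two hours. Pentobarbital and an open chest are weak stimuli for that, and the baseline sample is already taken under both. Biopsy damage is concentrated at the cut or crushed edge, so sampling a fresh site each time and counting intact parenchyma keeps it out of the score. None of these is likely to shift the group means appreciably.

If the bypass procedure, including clamping, causes no apoptosis this early, the 120-minute counts will therefore be about the same as baseline. Expect occasional positive nuclei at all three times, with small differences in either direction from sampling. The anti-TNF-α, carrier and unperfused groups should look alike, since there is no excess apoptosis for treatment to prevent. That would leave the antibody's ability to protect untested.

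A strongly stained DNase-treated section and a blank no-enzyme control will confirm that the low counts are real. Report each animal's change from baseline, with group means and confidence intervals.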